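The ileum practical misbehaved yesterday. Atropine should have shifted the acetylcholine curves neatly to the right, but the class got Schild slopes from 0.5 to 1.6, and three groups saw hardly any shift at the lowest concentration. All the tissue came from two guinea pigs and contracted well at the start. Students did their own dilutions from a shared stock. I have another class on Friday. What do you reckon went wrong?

I reckon the atropine hadn't equilibrated. Low concentrations take longest, and too little shift at the bottom steepens a Schild plot. Slopes scattered both ways suggest that dilution errors and tissue drift contributed too.

For Friday, I would make these changes:

- Allow 20 to 30 minutes per concentration, working upward, and put atropine in the reservoir so that washes don't remove it.
- Supply ready-made dilutions giving 10, 30 and 100 nM. With a pA2 near 9, expect dose ratios around 11, 31 and 101. At 1 nM, the twofold shift is easily missed.
- Settle the tissue for 30 to 60 minutes and get two matching control curves. Rising sensitivity hides small shifts, while fatigue exaggerates them.
- Keep acetylcholine contact to about 30 seconds on a fixed wash cycle, and extend the doses until the maximum is regained.

Beforehand, look at those three groups' timings and dilution arithmetic, then run one preparation yourself from the shared stock, alongside an atropine-free time control. If yours works, the problem was class technique. If every shift is too small, replace the stock, and if the control moves, allow more settling time.

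Should the timetable be tight, give each group one properly equilibrated concentration and pool the class results. Three-point Schild slopes are noisy even in good hands.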